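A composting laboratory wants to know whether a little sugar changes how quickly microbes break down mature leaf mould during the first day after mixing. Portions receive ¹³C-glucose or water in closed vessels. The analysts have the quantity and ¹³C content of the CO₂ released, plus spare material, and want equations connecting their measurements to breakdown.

Most people would begin by splitting the CO₂ into its sources. With A as atom% ¹³C and f as the fraction from leaf mould, mixing gives A_amended = f × A_control + (1 − f) × A_glucose. Therefore:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts only respired carbon. Cells can take their energy from sugar while cleaving leaf residues for nitrogen, so native CO₂ may decline even as ammonium production multiplies. A second balance is needed.

Let M be ammonium-N per unit mass, produced at rate p and consumed at rate c. Then dM/dt = p − c, so concentration alone cannot reveal p.

Now label the pool to a ¹⁵N atom% excess E. Production adds no excess label, while consumption removes it at the current enrichment, giving d(ME)/dt = −cE. Combining the balances yields dE/dt = −pE/M. With constant rates, M changes linearly, and integration gives:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, this becomes (M/t) × ln(E₀/Eₜ).

To obtain the terms, accompany every gas vessel, controls included, with three equally moist, identically treated portions. Blend in 99 atom% ¹⁵NH₄Cl at only about 3 mg N per kg. Extract one at once and the others at 4 and 24 hours, when gas is sampled. Shake 10 g with 50 mL of 1 M KCl for an hour, filter, diffuse onto acid traps with MgO for about three days, and analyse for M and E.

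The derivation requires that consumed label never returns, so stay within about a day and compare intervals. Shorten them if a pilot at the highest dose exhausts ammonium.

Finally, take amended minus control for both native CO₂ and p. Matching signs support a change in breakdown. Negative carbon and positive nitrogen responses show decoupling and cannot establish a slowdown. Nor is acceleration proven, since cell turnover or selective feeding on nitrogen-rich compounds also releases ammonium. The evidence is thin and comes from forest soil, so test several doses in leaf mould.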